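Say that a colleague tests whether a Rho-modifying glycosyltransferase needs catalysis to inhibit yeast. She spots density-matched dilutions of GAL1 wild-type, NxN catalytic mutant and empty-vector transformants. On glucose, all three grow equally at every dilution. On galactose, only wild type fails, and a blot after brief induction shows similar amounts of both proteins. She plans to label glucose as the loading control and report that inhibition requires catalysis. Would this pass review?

A hasty objection to her loading control would send sound work back to the bench. That objection applies when wild type already inhibits yeast without induction, as some enzymes of this kind do under GAL1. Glucose can then reveal a difference from the mutant that galactose hides by stopping both. Her wild type matches the vector throughout the glucose series, so that plate serves the purpose she gives it. On galactose, a similarly abundant mutant grows where wild type cannot. Approve her conclusion that inhibition on galactose depends on catalysis.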